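Anyone purifying a DNA-binding protein would assume that beads carrying a mutated binding site won't catch it. Yet I read that some sticks anyway, so crossing off everything found on those control beads can eliminate the very protein being sought.

Microscopists meet something similar when they set microbes in agarose gel before labelling them with fluorescent dye. The background brightens and faint cells disappear, possibly because the gel keeps some dye. Both cases warn me that a material included only as a support may take its own share of whatever is dissolved.

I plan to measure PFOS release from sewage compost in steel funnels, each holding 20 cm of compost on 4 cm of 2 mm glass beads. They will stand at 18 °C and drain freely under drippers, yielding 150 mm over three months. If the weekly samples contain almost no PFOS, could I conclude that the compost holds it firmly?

Everything I measure must first cross a clean support with a large surface, and such supports can strip a dilute solution. My beads correspond to the DNA beads or the gel, but I sample the liquid, so my reading would be low and I would wrongly credit the compost.

The surface that matters is different, though. PFOS gathers where air meets water in drained pores, so shaking submerged beads in PFOS solution could falsely clear them. In drained coarse sand, each centimetre delays breakthrough by roughly 65 mm of drainage, uncertain severalfold. For glass I can only suspect the same, but that would mean 260 mm, more than my whole run.

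So clean samples alone would settle nothing. I'll try resting the compost directly on fine stainless mesh over a perforated plate, and accept a bed only if its estimated delay is under 15 mm, a tenth of my drainage. I'll drip PFOS and bromide through the compost-free assembly at the working rate, where they should emerge together. Afterwards I'll extract any underlayer, pore water included, for the mass balance.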